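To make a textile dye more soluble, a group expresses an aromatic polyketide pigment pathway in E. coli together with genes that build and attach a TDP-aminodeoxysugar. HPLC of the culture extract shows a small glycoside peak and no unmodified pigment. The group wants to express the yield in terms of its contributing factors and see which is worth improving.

Let P be molar pigment output in a matched strain lacking sugar genes. Adding them multiplies output by R, and a fraction c becomes glycosylated. Thus glycoside G = cRP and free pigment A = (1 − c)RP.

Finding no free pigment establishes c ≈ 1 but leaves R unknown, so output could have collapsed. Summing gives R = (G + A)/P, which requires measuring P.

If R is far below one, delete pathways competing for the TDP-sugar precursor. Macrolide titres can rise tenfold this way despite complete conversion. Transfer to pigments is uncertain, so compare the deletion strain with its parent.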